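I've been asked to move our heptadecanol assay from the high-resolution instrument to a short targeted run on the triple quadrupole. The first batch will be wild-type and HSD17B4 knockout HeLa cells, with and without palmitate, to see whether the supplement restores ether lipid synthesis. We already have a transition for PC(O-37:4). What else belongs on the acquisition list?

I need PE(O-39:7) too, plus a standard for each class. Palmitate brings this knockout's labeled ether PE nearly back to normal while its labeled ether PC stays put. In wild type it lowers PC markedly and PE just slightly. Acquiring only PC would tempt me to claim failed rescue and pathway inhibition, neither of which it can establish. I'll normalize each marker to its standard and protein, then subtract the no-heptadecanol vehicle background. Each gets its own plot, and if PE alone recovers, I'll write "ether PE rescued."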